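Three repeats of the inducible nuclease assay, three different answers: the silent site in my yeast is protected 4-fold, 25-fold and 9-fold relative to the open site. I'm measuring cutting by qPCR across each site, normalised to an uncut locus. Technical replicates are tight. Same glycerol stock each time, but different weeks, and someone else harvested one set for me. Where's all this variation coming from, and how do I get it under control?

My best bet is that you're dividing by a small, poorly measured number. If the open site is 80% cut, your results correspond to 20%, 3% and 9% cutting at the silent site. Those are shifts of only about 0.3, 0.05 and 0.13 cycles, which differences between DNA preps can produce despite tight technical replicates.

Plot the two sites separately for each run, and rerun all three sets on one plate.

- If only the silent site wanders, near zero, suspect that detection limit. Include several independent uninduced preps to measure the noise, and report protection as a lower bound when cutting falls within it.
- If both sites move, induction probably varies, and saturation at the open site shrinks the ratio. Standardise the medium and starting density. For a GAL promoter, grow in raffinose to an OD600 of about 0.4 before adding 2% galactose.
- If your colleague's set is the outlier, compare harvest timing, since cutting and repair continue in waiting pellets. Chill, spin and freeze immediately.
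- If the 4-fold run had a longer induction or met inducer beforehand, the silent site may have leaked, since silenced chromatin can block an enzyme at first but admit it over time. Keep plates and starters free of inducer, and fix and report the induction time.

Next, run three independent cultures together, sampling at 0, 15, 30, 60 and 120 minutes, which also tests whether protection fades with your nuclease. Compare the slopes of -ln(fraction uncut) before the open site plateaus, and average the ratios on a log scale.

If silent site cutting remains too low, use ligation-mediated qPCR or a Southern blot, which detect the cut product directly.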